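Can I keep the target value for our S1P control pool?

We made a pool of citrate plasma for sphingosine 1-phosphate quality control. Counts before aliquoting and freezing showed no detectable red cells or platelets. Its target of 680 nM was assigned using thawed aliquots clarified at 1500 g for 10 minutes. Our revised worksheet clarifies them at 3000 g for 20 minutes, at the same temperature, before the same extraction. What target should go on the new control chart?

Platelets and red cells both store S1P, so centrifugation changes the reading mainly through what happens to those cells. With whole citrate blood, a very gentle spin leaves platelets behind and gives high values. Once counts confirm their removal, a moderate spin can read somewhat lower than one at 2000 g or more for 20 minutes, possibly because tightly packed red cells release S1P. That pattern is not consistent across labs, and anyone changing a whole-blood spin should check it with counts and paired samples.

Your pool, though, contained no detectable red cells or platelets before it was frozen. The harder spin has no red cell layer to compress and no meaningful platelet load to remove, so neither effect gives you a reason to adjust the value.

Keep 680 nM as the target, along with your existing control limits. Record the date of the worksheet change and run a few aliquots side by side, as you would for any procedural revision. Then carry on charting under your normal acceptance rules.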